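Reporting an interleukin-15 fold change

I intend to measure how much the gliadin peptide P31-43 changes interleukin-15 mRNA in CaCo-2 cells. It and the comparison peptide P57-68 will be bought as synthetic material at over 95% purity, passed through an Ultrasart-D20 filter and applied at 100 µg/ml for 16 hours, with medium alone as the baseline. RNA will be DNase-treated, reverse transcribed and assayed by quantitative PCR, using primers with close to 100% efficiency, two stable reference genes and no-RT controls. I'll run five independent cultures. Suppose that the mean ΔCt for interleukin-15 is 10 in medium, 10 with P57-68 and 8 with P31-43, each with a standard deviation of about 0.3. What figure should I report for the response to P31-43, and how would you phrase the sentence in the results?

Let's start with what a CaCo-2 cell experiences. Its medium is changed, it takes up peptide over the following minutes and hours, and it remains exposed until lysis at 16 hours. The disturbance of the medium change is shared by all three groups, and P57-68 provides a similar load of peptide without shifting the transcript. We might miss an earlier peak, but that only means our figure belongs to the 16-hour time point.

Could the cell be responding to endotoxin that came with the peptide? A purity of 95% does not exclude it, and contamination can differ between batches, so P57-68 is only a partial control. However, synthetic peptides usually start with little endotoxin, and the Ultrasart-D20 is an ultrafilter that retains endotoxin aggregates while passing small peptides. CaCo-2 cells also respond weakly to lipopolysaccharide because they express little TLR4 and MD-2. We would need substantial contamination, confined to P31-43, to survive filtration and then quadruple a transcript in poorly responsive cells. That is too unlikely to change our reading.

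Now we do the arithmetic. The ΔΔCt is 8 − 10 = −2, and with efficiency near 100%, the fold change is 2² = 4. With five cultures per group and standard deviations of 0.3, the standard error of the difference is about 0.19 cycles. Treating the groups as independent, the 95% interval is about 2 ± 0.44 cycles, which converts to roughly 3.0- to 5.4-fold.

We should report a fourfold increase, and could write: "Treatment of CaCo-2 cells with P31-43 (100 µg/ml, 16 h) increased interleukin-15 mRNA 4.0-fold relative to medium alone (95% CI approximately 3.0–5.4; n = 5 independent cultures; normalised to two reference genes), whereas P57-68 produced no detectable change (1.0-fold; 95% CI approximately 0.7–1.4)."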